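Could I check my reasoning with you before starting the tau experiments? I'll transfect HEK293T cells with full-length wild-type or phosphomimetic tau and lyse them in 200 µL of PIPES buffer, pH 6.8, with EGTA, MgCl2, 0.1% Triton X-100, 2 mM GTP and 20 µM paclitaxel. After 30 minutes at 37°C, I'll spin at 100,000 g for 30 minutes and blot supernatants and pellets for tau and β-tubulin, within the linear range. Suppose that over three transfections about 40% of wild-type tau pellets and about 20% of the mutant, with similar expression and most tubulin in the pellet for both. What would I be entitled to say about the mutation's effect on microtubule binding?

Co-sedimentation was developed with purified or tubulin-rich brain material. It relies on having enough polymerised tubulin and on unbound tau staying soluble. HEK293T lysate contains less tubulin, but paclitaxel strongly favours assembly, and finding most tubulin in both pellets supports comparable polymer formation.

Tau could also pellet through aggregation or trapping in debris. To explain the difference, however, this would have to capture an extra fifth of total wild-type tau. Full-length tau is highly soluble and rarely aggregates appreciably during ordinary unseeded expression, so that is unlikely. A cold, nocodazole-treated sample without paclitaxel would measure this background. Lysate enzymes may also alter phosphorylation during incubation, but they cannot remove the substituted residues, so this mainly limits extrapolation to living cells.

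The result would support saying that the phosphomimetic mutation reduces tau's association with paclitaxel-stabilised microtubules in HEK293T lysate, roughly halving the co-sedimenting fraction from 40% to 20% at similar expression and tubulin recovery. Reduced binding is the likeliest explanation. The measurement does not establish a twofold change in affinity, or that real phosphorylation would have an identical effect.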